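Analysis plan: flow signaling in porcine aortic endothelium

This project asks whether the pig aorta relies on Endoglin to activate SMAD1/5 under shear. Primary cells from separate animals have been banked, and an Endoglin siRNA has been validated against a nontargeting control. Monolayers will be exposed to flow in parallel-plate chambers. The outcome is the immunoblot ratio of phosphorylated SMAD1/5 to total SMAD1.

The primary contrast will be knockdown versus control in unstarved cultures maintained in 20% serum. It will be calculated within each animal's cells, separately for static, 1 and 30 dyn/cm² conditions at 30 minutes and 24 hours. Long high-shear runs will begin with a ramp. Times will not be pooled, because an effect absent at onset can emerge with adaptation.

Cultures starved for four hours and sheared for 30 minutes in 0.2% serum will provide a secondary contrast. This conventional assay cannot be primary, because multiplying 0.002 by 0.5–15 ng/mL gives just 1–30 pg/mL BMP9. ALK1 needs about 50 pg/mL for half-maximal activation, so dependence on a ligand-capturing protein would be exaggerated.

Only reduced induction in 20% serum will count toward a physiological requirement. A reduction confined to starved cultures will be reported as conditional and followed by BMP9 add-back. Any late increase will be tested with the ligand trap ALK1-Fc at 50 ng/mL.

Our expectation of such an increase rests on limited human cell evidence, so tests in pig cells will be two-sided.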